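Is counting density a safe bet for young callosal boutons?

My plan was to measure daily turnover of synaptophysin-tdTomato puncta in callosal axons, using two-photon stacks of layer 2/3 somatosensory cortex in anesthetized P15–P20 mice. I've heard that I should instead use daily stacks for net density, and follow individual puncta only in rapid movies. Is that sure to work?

Yes, for measuring net change and behavior over minutes. It won't give you daily turnover, since equal formation and elimination leave density flat.

The advice is sound because some of these puncta, including large ones, move, split or merge within minutes. Position matching scores one that leaves the matching radius as both lost and gained, whereas a move within the volume leaves the count alone.

Count the same volume daily with fixed settings, starting with apparent diameters of 0.5–5 µm. Discard sessions with bone regrowth or changed mean punctum intensity. Average count/volume over P15–17 and P18–20, calculate 100 × (later − earlier)/earlier, and plot fields individually before pooling. For individual behavior, take stacks with 1 µm z-steps every 30 seconds for 30 minutes and track in 3D.

If you still want turnover, run your matching rule on each movie's first and last stacks at P15 and P20. Adopt daily matching only if false turnover is negligible both there and over several hours. Otherwise, report net density change alongside the tracks.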